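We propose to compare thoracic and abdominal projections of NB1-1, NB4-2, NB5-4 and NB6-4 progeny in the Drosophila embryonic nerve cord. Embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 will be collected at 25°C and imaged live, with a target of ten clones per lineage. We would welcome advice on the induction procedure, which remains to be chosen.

Review: The four targets originate at different times. When cells become markable in succession, a short induction can suit some and largely miss the rest. Here NB1-1 and NB4-2 delaminate well before NB5-4 and NB6-4. An early shock alone would leave the latter pair short of the target, while a late one would capture only remnants of the former.

The probable reason is that Flybow recombines in delaminated neuroblasts, often after one division, rather than in the neuroectoderm. Please specify two separate cohorts, each shocked once, initially for 28 minutes at 37°C. Use stages 5–8 (2.5–3.5 hours after laying) for the earlier pair and stage 11 (6–7 hours) for the later pair. The proposal should also allow for absent first-born neurons, since aCC and pCC may never be labeled and RP2 only rarely. Identify clones by cluster position and their remaining axons.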